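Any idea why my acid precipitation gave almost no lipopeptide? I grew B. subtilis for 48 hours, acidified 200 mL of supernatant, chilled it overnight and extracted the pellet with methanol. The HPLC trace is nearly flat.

Most likely the culture made very little. Check the strain, because 168 and many derivatives lack functional sfp and make no surfactin or fengycin. Otherwise, try Landy medium at 30 °C with good aeration for 48 to 72 hours, alongside a producer such as ATCC 21332.

Recovery is the next suspect. Confirm pH 2 with a meter, spin at 10,000 g for 20 minutes, and extract the drained pellet twice with methanol, rinsing the bottle walls too.

To tell which, first inject a surfactin standard (C18, 205 to 210 nm, 80 to 90% acetonitrile with 0.1% TFA), since weak gradients leave it on the column. Then process spiked supernatant. Recovering the spike points to poor production, while losing it means you should try extracting the acidified supernatant with ethyl acetate.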